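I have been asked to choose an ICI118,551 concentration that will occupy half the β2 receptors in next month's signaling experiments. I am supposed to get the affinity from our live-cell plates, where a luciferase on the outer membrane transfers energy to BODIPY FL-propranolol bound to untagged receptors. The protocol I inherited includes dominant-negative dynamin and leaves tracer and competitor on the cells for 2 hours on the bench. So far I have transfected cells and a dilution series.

My dose will only be as good as that curve. On the bench, low ICI118,551 concentrations raise the signal, perhaps by bringing receptors to the surface, which mutant dynamin cannot prevent. The resulting hump would make my IC50 unreliable. I will do the 2 hours on ice, read promptly, and check that nothing rises reproducibly above tracer alone before fitting. Then I can use Ki = IC50/(1 + [tracer]/Kd), with Kd also measured on ice. Since cold can alter affinity, that gives me a starting dose to verify at the signaling temperature.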